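A dim smear of stained cells appears when older mouse marrow cultures are labelled with antibodies against blood lineages. Many are mast cells, which hold antibodies regardless of specificity, probably through their granules. A tube without those antibodies makes the staining look real, whereas matched irrelevant antibodies expose it.

Gene silencing has a comparable trap. Hairpin RNAs expressed in fly neurons can switch on the energy sensor AMPK, apparently implicating the silenced gene. Yet a hairpin matching no gene can do so too, possibly by keeping the silencing apparatus busy. Whenever a control dispenses with the whole tool, effects common to all such tools are mistaken for specific ones.

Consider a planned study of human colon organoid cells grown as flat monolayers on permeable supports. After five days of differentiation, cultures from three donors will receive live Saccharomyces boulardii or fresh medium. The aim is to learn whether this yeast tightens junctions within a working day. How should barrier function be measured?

Here too, one group gets the entire agent and the other gets none of it. Yeast cells, like antibodies and hairpins, have properties common to their class, and the measurement must separate these from the action sought.

The customary choice, transepithelial electrical resistance (TEER), is doubtful. On Caco-2 monolayers, live yeast elevate it nonspecifically for approximately six hours, possibly by forming a surface deposit, and can obscure junction opening. Organoid cultures may share this bias, in which case an increase would certify neither tightening nor integrity.

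Tracer flux should therefore be the primary measurement. Apply Lucifer Yellow apically at 1 mg/mL with the yeast, and record basal fluorescence initially and hourly for at least seven hours. Accumulation reliably below that in controls supports tightening. In a pilot, record TEER alongside, using two doses and a second harmless yeast. A dose-dependent rise with both species, without reduced flux, would point to the same bias. Until that is settled, base conclusions on TEER only for uninoculated monolayers and sterile-filtered supernatants.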